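A hasty reader, seeing that a potent enzyme and its disabled mutant both stop yeast growing when strongly expressed, concludes that catalysis is irrelevant. Yet with expression switched off, only the normal enzyme inhibits growth. Probably the mutant keeps slight activity, which abundance magnifies, and the switch leaks.

The general point is that an imperfect zero can make an outcome seem independent of the very activity producing it.

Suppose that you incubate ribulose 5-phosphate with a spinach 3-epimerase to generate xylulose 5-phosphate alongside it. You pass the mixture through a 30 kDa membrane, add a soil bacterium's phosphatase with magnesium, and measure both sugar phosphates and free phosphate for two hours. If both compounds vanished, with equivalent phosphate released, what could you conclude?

Match the parts:

| Yeast test | Phosphatase test |
|---|---|
| Enzyme presumed dead | Epimerase presumed removed |
| Abundance magnifies weak activity | Repeated turnover magnifies traces |
| Growth stops with either version | Both isomers vanish |
| "Catalysis is unnecessary" | "Both are used without epimerisation" |

You could conclude only that at least one compound is accepted. Ultrafiltration can leave enough epimerase to funnel one isomer into the other, exaggerating an enzyme's range. The evidence comes from another epimerase, so treat it here as a possibility to test. Phosphate release is the same either way.

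Identify the free sugars, beginning with early samples. Ribulose alone, or xylulose alone, would point to one substrate fed by interconversion. Then add fresh ribulose 5-phosphate to filtrate without phosphatase, and watch for further epimerisation over two hours. If it occurs, remove the activity another way and retest. Claim two substrates when both products form in a reaction shown to lack epimerase activity.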